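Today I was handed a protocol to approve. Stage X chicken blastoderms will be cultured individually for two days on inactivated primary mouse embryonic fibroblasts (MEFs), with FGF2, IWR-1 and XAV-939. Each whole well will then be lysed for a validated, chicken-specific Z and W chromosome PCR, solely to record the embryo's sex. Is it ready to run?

I pause at any support layer borrowed from another species' protocol, because it may not keep the cells in the intended state. Indeed, chicken cells in this medium mostly differentiate on MEFs, whereas STO feeders, for unknown reasons, usually yield stem-like colonies.

That matters when the answer depends on the cells remaining stem-like. Here I only need their DNA. Differentiation may well occur, but a differentiated cell has the same sex chromosomes, and I am collecting the whole well without selecting colonies.

The plan can run on MEFs as written. I'll lyse on day two, include the usual male, female and no-template controls, and record each result.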